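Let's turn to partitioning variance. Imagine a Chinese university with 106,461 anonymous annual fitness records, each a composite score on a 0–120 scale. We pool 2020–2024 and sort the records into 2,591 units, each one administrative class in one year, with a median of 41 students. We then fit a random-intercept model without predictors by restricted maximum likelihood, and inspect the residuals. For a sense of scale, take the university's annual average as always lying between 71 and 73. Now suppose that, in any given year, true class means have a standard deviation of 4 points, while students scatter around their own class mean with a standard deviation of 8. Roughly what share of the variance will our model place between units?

We first square the standard deviations, giving a variance of 16 between classes and 64 within them. The model allows for sampling noise in the class means, and with 2,591 units it should estimate both components closely.

Could pooling five years create clustering of its own? Any shift in test conditions between years is shared by everyone in a unit, so it joins the between-unit variance. However, annual averages confined to 71–73 can contribute a variance of at most 1, which would only move our share from 16/80 to 17/81, or from 20% to 21%. Students also recur across years, but each appears just once in a given unit. That makes successive units resemble one another, so a conventional confidence interval would be somewhat too narrow, but it leaves the spread within and between classes essentially unchanged.

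We should therefore find about 20% of the variance between units, an intraclass correlation of roughly 0.20.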